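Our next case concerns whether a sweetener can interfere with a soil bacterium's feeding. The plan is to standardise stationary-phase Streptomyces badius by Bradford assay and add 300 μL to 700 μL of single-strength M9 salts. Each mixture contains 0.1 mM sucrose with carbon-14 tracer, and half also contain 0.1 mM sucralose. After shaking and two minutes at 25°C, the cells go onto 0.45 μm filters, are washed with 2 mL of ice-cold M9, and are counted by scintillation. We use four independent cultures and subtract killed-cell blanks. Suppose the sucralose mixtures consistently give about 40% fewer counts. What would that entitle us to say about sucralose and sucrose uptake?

We could say that, under these conditions, an equal concentration of sucralose reduces the cells' short-term uptake of label from sucrose by about 40%.

The comparison is a direct one. Each culture supplies both mixtures, so they share the same biomass, physiological state and amount of tracer. The killed-cell blanks remove label that merely sticks to cells or filters, and two minutes is far too short for a difference in growth to contribute. Streptomyces forms clumps, which can make aliquots uneven, but that would scatter the counts in both directions. It would not consistently favour the sucralose-free tubes across four independent cultures. Nor can the sweetener plausibly act through osmotic stress, since 0.1 mM is tiny beside the salts in the medium. We can therefore attribute the lower counts to less sucrose-derived carbon being taken up and retained.

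Sucralose is a chlorinated analogue of sucrose, so competition for a transporter is a reasonable hypothesis, although our measurement does not identify the step affected. Inhibiting an enzyme that splits sucrose could also lower the counts, and we have not shown that sucralose itself enters the cells. To explore the mechanism, we would next measure initial rates over a range of sucrose concentrations and ask whether extra sucrose overcomes the inhibition. For the question we began with, the result is enough: the sweetener interferes with this bacterium's acquisition of sucrose.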